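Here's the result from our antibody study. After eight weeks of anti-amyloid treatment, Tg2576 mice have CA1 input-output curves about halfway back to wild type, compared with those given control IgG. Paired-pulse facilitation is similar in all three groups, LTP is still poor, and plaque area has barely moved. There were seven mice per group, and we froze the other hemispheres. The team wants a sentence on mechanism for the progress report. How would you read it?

I'd read this as partial recovery of basal transmission without substantial plaque clearance, with the mechanism still open. For the report, I'd write:

"Anti-amyloid treatment partially restored basal CA1 synaptic transmission in Tg2576 mice without rescuing LTP or appreciably changing paired-pulse facilitation or plaque area, suggesting a benefit that does not require bulk plaque removal and could be presynaptic, postsynaptic or both."

Neutralization of soluble Aβ, leaving more functional synapses or stronger AMPA responses, is a reasonable hypothesis, but you haven't measured either. Similar facilitation doesn't exclude altered release, since Aβ can shift release either way and may also distort the ratio by desensitizing AMPA receptors. That distortion is uncertain and may not apply to Tg2576, so check with FM1-43 unloading in fresh slices from your next cohort before making any claim about release.

Three checks would sharpen the claim now:

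- Plot fEPSP slope against fiber volley in your existing traces, analyzing by mouse. If the improvement disappears, it probably reflects axon recruitment, and the sentence should say "evoked responses."
- Extract the frozen tissue sequentially in TBS, detergent and formic acid for Aβ40 and Aβ42 ELISAs. A selective fall in soluble Aβ would support the hypothesis, but first spike in your treatment antibody to check for interference.
- Reserve some hippocampus for synaptophysin, PSD-95 and GluA1 blots. Recovery of all three would favor synapse preservation, while GluA1 alone would favor a receptor change.

With seven mice per group, modest LTP or plaque effects could be missed, so include confidence intervals.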